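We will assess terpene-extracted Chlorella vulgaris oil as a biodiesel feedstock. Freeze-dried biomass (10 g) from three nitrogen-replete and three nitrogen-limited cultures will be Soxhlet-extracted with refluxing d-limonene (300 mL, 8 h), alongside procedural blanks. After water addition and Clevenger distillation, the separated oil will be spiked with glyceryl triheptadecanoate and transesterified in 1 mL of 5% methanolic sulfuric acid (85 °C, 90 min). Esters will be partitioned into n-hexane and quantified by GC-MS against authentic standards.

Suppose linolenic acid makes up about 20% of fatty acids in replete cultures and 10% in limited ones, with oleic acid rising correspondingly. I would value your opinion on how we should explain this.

Chlorella holds much of its linolenic acid in chloroplast membrane lipids. When nitrogen runs short, it reduces those membranes and directs carbon into storage triacylglycerol, which is typically rich in oleic acid. The extracted oil reflects the balance between these pools.

Limonene boils at about 176 °C, and extracted lipid sits in the boiling flask for hours, so thermal loss of linolenate deserves a thought. However, refluxing vapour largely excludes air, and thermal isomerization and polymerization are slow below about 200 °C. To create this result, extraction would have to destroy roughly half the linolenate in the limited samples while sparing it in the replete ones, although both receive identical treatment. Such a loss would also raise the shares of all the remaining fatty acids, rather than giving a matching rise in oleate specifically. Modest damage might lower both linolenate values slightly, but it would not explain the contrast.

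I would therefore attribute the result to nitrogen limitation shifting the oil from linolenate-rich membrane lipids towards oleate-rich storage lipid. Report milligrams of each fatty acid per gram of biomass as well as percentages, which will show how much of the fall is dilution by new oil.

For biodiesel, the change is favourable. Less linolenate should improve oxidative stability and cetane number, and 10% falls within the EN 14214 limit of 12% for linolenic acid methyl ester, whereas 20% exceeds it.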